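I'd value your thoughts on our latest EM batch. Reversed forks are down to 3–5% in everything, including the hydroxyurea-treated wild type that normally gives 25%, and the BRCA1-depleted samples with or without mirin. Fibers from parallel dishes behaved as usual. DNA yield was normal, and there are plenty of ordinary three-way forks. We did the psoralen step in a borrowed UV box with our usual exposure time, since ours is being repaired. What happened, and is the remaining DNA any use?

My best bet is that the borrowed box undercrosslinked your DNA. Without enough psoralen crosslinks, reversed forks can branch migrate back into ordinary three-way forks during extraction. That fits the normal yield, the normal fibers and the loss of your positive control. The box may be weaker, hold samples farther from the lamps, or have the wrong tubes. Check that they are 365 nm, since 254 or 312 nm tubes crosslink psoralen poorly and damage DNA. Less likely is a degraded trimethylpsoralen stock, so make that fresh too.

The quickest test uses the DNA you have. Digest an aliquot alongside a good older prep, heat denature, snap cool and run a gel with unheated controls. Well-crosslinked fragments snap back to duplex, whereas poorly crosslinked ones stay single-stranded. Denaturing spreads give a more sensitive answer, with long separated stretches replacing the usual nucleosome-sized bubbles. If crosslinking proves normal, look for overheating during extraction or digestion, and check the hydroxyurea dosing of the EM dishes.

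If it is undercrosslinked, the remaining DNA is no use for measuring reversal, even for comparisons within the batch. Crosslinking it now won't restore the lost structures, so draw no conclusions about BRCA1 or mirin. Keep it for spreading practice or as a poorly crosslinked control. Any frozen pellets irradiated in that session will share the problem.

For the repeat, measure irradiance at the sample position with a UVA meter and adjust the time to match your usual dose, so half the intensity needs twice the exposure. Warm up the lamps, remove the lids, and keep the suspension shallow on an ice-cold metal block, adding fresh psoralen each cycle. Without a meter, try one, two and four times your usual exposure on hydroxyurea-treated wild type, or wait for your own box. Confirm that this control is back near 25% before committing the full set.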